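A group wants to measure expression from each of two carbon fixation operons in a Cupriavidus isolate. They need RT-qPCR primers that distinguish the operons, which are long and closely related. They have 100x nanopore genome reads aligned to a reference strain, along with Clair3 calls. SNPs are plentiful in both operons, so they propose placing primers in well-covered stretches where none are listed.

A pileup contains the reads that align best to a location, wherever they originated. In long repeats with dense variants, the best match can be the wrong copy.

Let copies A and B each yield depth D. Suppose a fraction a of A's reads moves to B, and a fraction b moves the other way. Then:

Depth at A = D(1 − a + b).

Consider a SNP in A where B carries A's reference base. Ignoring sequencing errors:

True allele fraction = (1 − a)/(1 − a + b).

If a = b = 0.5, depth remains D while support falls to one half, and a haploid caller may stay silent. A seemingly safe primer site can therefore hide a mismatch.

The procedure follows. Inspect allele fractions in both operons against single-copy noise. Then drive b towards zero by retaining reads anchored well into unique flanks. Count them, confirm that mixtures disappear, and design primers from each resulting consensus. Persistent mixtures suggest additional copies or strains. Also run Medaka with the matching model, checking its calls against the anchored reads because its advantage is thinly documented.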